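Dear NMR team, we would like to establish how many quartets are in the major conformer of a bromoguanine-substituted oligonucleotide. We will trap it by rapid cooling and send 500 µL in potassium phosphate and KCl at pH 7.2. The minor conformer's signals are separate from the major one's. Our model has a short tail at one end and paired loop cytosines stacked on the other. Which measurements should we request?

A second conformer would normally raise fears of an inflated count, but yours can be excluded because its signals are separate. We are more interested in having a proton acceptor pressed against the layers you want counted. Wherever a group keeps changing its charge, adjacent nuclei experience alternating environments. If the alternation takes microseconds to milliseconds, their signals can flatten completely.

Pairing makes cytosines easier to protonate, bringing that behaviour closer to neutral pH. This is probably why, in one fold with a similar cap, all four iminos of the capped quartet disappear at 7.2, though yours may have a different pH window or none. Measured as delivered, a four-quartet core could show only 12 protons, leading you to build a model one layer short.

Please request a pH series on the folded sample, at 25 °C and near 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Low temperature is no substitute, because it may fail to arrest the loops. We won't reanneal between points, as that would redistribute the conformers, and we will monitor their ratio through the aromatic signals. An acidic count applies to your buffer only if the fold survives the change.

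At the point of greatest intensity, probably below pH 6, we will calculate A/(4a), where A is the major conformer's total Hoogsteen imino area and a is its average resolved one-proton area. Please also request a NOESY at that pH to confirm each quartet's H1–H8 cycle.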